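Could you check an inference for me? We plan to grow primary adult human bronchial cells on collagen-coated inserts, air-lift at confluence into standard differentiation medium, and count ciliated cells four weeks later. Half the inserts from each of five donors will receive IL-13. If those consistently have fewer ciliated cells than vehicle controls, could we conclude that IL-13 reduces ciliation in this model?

Lifting as soon as a sheet closes does raise a question, because an early move to maturation conditions can restrict a population that is still growing. For that to happen, the wanted cells must build up better under the earlier conditions. Fetal alveolar type II cells do: they accumulate after confluence, and need 7–14 days submerged before 7–14 days in air.

Your cells, however, are bronchial. Ciliated cells develop from their basal cells during air exposure, and submersion suppresses that process. Confluence is the established time to lift them. Lift both groups then, compare within donors, and read a consistent drop as reduced ciliation caused by IL-13.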